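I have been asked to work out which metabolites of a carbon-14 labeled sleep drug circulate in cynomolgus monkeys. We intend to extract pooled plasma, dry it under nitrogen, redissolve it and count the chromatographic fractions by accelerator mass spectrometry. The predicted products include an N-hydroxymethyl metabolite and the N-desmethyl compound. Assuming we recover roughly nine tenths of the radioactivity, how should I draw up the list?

That N-hydroxymethyl group catches my eye, as it can shed formaldehyde and leave the N-desmethyl compound. A circulating metabolite can be wholly missing despite such recovery, which counts only label. Would a blank here reflect loss during processing? Probably, I think, whether by conversion or by staying unrecovered.

I'll run metabolite-spiked plasma through both cold precipitation without drying and the full procedure, measuring both compounds against parent in replicate on one LC-MS. A drop shows loss, and a matching N-desmethyl gain suggests conversion. I'll save unpooled aliquots and try LC-MS on those, freshly thawed, before crossing it off.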